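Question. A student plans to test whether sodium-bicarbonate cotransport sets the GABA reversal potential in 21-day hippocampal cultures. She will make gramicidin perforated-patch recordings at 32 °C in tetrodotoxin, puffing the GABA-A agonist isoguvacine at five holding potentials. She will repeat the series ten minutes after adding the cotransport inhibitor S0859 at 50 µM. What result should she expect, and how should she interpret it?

Model answer. The usual worry, that the pipette will impose its own chloride concentration, can be dismissed because gramicidin pores don't pass chloride.

More important is that she observes one process through another, assuming that the drug touches only the first. When an inhibitor affects both, their combined change is attributed to the intended one. Bafilomycin, used to reveal proteins arriving in lysosomes, can instead leave them in the Golgi, probably by stalling their exit, and so hides the delivery it was meant to show.

Here she observes anion gradients through GABA-A receptors. If those stop conducting, the currents will shrink at every voltage, and a reversal potential fitted to the remnants could suggest a transport effect that never occurred.

That loss of current is what she should expect. In mature cultures, 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes, although glutamatergic currents are spared. To confirm it, she should record whole-cell with defined chloride and strongly buffered pH, and fit I = g(V − E_GABA) before and during treatment. Altered gradients mainly move E_GABA, whereas receptor inhibition lowers g beyond vehicle rundown. Her original question needs transporter deletion or knockdown, and she can claim involvement only if the reversal potential shifts while conductance is preserved.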